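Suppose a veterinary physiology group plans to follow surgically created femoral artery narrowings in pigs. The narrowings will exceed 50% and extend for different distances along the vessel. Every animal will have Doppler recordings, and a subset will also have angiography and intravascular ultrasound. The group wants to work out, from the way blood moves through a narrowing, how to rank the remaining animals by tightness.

Conservation of flow gives mean velocity v = Q/A, for flow Q and area A. Length adds resistance, but resistance alone fixes neither quantity, so slower jets don't necessarily follow. In human de novo carotid stenoses of at least 50%, longer lesions can actually read slightly faster. The cause is unsettled and results differ between labs, making this only a risk in pigs. To check, take logarithms and add a trial term for length L, fitting log peak velocity = a + b log A + c log L in the imaged subset. Record length and rank by velocity, correcting only if c is clearly positive and ranking improves in held-out animals.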